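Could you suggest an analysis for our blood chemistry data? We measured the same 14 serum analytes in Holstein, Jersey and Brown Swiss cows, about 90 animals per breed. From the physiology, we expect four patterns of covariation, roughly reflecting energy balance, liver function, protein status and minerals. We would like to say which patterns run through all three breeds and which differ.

Fit the breeds together, force some loadings to be identical, and see how much fit you lose. Don't screen separate PCAs for Tucker congruence of .95. Each absorbs its own noise, so exactly shared components often fail, even after maximal congruence rotation.

Standardize within breeds. Model breed i as Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with 4−s common loading columns in C, s breed-specific columns in Bᵢ, and uncorrelated, unit-variance scores Fᵢ.

Start C from pooled PCA and Bᵢ from each breed's residuals. Take the SVD Xᵢ[C, Bᵢ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ, where nᵢ counts cows. Regress the stacked data on the common scores for C, and each breed's data on its specific scores for Bᵢ. Repeat until convergence.

Record explained variance R(s) for s = 0 to 4, and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)]. Inspect the curve too, since this cannot select either endpoint. Report C as shared, rotating it separately from Bᵢ.

Reliability with only three groups is untested, so check recovery on simulated herds with known loadings.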